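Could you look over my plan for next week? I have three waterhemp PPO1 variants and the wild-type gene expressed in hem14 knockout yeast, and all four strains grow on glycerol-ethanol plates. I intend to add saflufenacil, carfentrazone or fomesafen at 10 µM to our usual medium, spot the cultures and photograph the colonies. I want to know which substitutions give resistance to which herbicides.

You could end up calling sensitive variants resistant, because even wild type may grow on those plates. Yeast can require hundreds of times the enzyme IC50, and each herbicide needs its own pH. Start saflufenacil at 500 µM and pH 3. Start carfentrazone, which acidity weakens, at 100 µM and pH 6. These values rest on limited evidence, so first titrate wild type in twofold steps at both pH values, then compare variants where it barely grows. Fomesafen, though potent, may fail at either pH. If so, test it on enzyme or plants.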